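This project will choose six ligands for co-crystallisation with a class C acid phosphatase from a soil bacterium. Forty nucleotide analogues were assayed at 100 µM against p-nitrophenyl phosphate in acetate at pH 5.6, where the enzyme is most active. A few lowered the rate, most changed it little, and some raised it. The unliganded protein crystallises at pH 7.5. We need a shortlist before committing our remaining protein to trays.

Selection will wait until all forty compounds have been tested across pH. A ligand can look inactive or stimulatory at the acidic optimum yet inhibit at pH 8, so the present ranking could exclude useful candidates.

Each compound will be assayed at 100 µM with 1 mM substrate in acetate at pH 5.6 and in Tris at pH 7.5 and 8, with matched salts. Where turnover is slow, we will lengthen incubation within the linear range. Timed 60 µL samples will be stopped in 100 µL of 3 M NaOH and read at 405 nm, because nitrophenol colour depends on pH.

After subtracting enzyme-free blanks, we will divide each rate by the vehicle rate at the same pH, never averaging across pH. Reproducible inhibition beyond control scatter in any condition will keep a compound eligible, with priority for pH 7.5. Stimulators will receive a dose series across pH.

Reversal is documented for only one enzyme and ligand, and inhibition does not guarantee crystals. We will therefore confirm candidates in a second buffer before choosing six.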